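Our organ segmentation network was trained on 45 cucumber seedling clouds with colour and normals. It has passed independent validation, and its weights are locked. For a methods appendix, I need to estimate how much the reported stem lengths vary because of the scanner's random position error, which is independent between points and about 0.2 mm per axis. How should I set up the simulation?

Match the simulated noise to the scanner by adding independent Gaussian errors with a standard deviation of 0.2 mm to each coordinate. Rerun the whole pipeline, including normal estimation, a few hundred times per plant, and report the standard deviation of stem length.

Much larger noise, enough to obliterate organ shapes, is worth trying when training on a few dozen such clouds, where it can curb overfitting. Your weights are locked, so nothing is being learned. You are propagating measurement error, and exaggerating it would misstate your uncertainty.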